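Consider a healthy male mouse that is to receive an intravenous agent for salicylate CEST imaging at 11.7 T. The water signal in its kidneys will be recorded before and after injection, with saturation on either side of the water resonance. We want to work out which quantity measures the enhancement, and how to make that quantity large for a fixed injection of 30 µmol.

Contrast originates in salicylate protons that are saturated at +9.6 ppm and then exchange into water. Direct water saturation is approximately symmetric, so we cancel it by taking A = [S(−9.6) − S(+9.6)]/S0, where S0 is the unsaturated signal. Subtracting native asymmetry gives the enhancement, ΔA(t) = A(t) − A(baseline).

For small effects, ΔA ≈ kC, where C is local salicylate concentration and k depends on saturation, exchange and water relaxation. One silent aspirin molecule yields at most one salicylate, which suggests that aspirin could only tie. But the injected amount fixes neither C nor k. Rapid conversion and weaker albumin binding might raise C, or lysine might alter either factor.

The equation therefore cannot rank the agents. In practice, aspirin DL-lysine gives about three times sodium salicylate's renal contrast here, with both peaking at 30–40 minutes. Other tissues and doses need their own comparison.

Deliver the 30 µmol as 100 µL of 300 mM aspirin DL-lysine, watching for toxicity because this high dose has yet to be shown tolerable.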